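To learn whether a protein needs a helper to sit on chromosomes, you destroy the helper and measure what remains bound. But destroying the helpers CBP and p300 can boost the introduced gene that supplies your protein. More molecules, each binding less well, may give an unchanged signal, and the helpers look unnecessary.

To count senescent cells, you stain for a lysosomal enzyme. A day of bafilomycin can leave that stain nearly blank a week later, probably through lasting disruption of the enzyme, while the cells remain enlarged and keep their arrest markers. One reading is too high and the other too low, but in each the intervention has apparently altered something the assay relies on.

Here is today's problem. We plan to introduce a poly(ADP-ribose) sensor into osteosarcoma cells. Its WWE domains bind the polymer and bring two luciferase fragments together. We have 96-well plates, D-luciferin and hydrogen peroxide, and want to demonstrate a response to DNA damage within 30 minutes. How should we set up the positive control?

Ask what this assay relies on. It needs working luciferase, just as the others needed steady gene expression or an active staining enzyme, and peroxide does not confine itself to DNA. Borrow the several hundred micromolar used for immunoblots, and you may make plenty of polymer, see little light, and declare the sensor dead.

The analogies tell us where to look, but the numbers have to be learned. Signal builds from around 12.5 to 50 µM, and higher doses suppress it, probably by oxidative interference. Unlike the senescence stain, then, this readout can be kept, provided we dose to suit it. Use twofold steps from 3 to 200 µM, eight wells apiece, in both the sensor line and a matched nonbinding R163A mutant. Normalize each to vehicle, and choose a dose where the sensor is still climbing and the mutant hasn't moved.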